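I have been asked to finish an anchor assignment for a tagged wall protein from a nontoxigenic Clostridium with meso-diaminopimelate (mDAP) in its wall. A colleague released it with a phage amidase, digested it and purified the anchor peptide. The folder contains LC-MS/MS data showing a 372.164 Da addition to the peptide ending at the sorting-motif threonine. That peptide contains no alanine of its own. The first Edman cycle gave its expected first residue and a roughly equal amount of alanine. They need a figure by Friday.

An added mass gives me a stem's composition but leaves its order open. One Ala, one Glu and one mDAP could be positions 1–3, or positions 2–4 after loss of L-Ala. The second reading matters when intact cells contribute hydrolases or the enzyme's cut is merely presumed. For intact C. difficile treated with CD27L, it would be my first choice.

Here, though, I have the Edman result. That chemistry needs a free N-terminal amino group, and it released alanine in the first cycle. The protein's peptide cannot have supplied it, and an alanine at the stem's C terminus would not come off that way. The roughly equal yield tells me it belongs to the main species. This stem begins with alanine, just as an amidase product should, so I can proceed normally.

1. I will calculate the protein's peptide through the sorting-motif threonine and check its difference from the observed neutral mass.

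2. I will account for that difference with 71.0371 Da for Ala, 129.0426 Da for Glu and 172.0848 Da for mDAP. That leaves nothing for sugars or a fourth residue.

3. I will look for losses of 71.037 and 200.080 Da, which correspond to removing the first residue and the first two residues of the stem.

4. I will check the attachment using threonine-containing y ions shifted by 172.085 Da, which carry only mDAP. As always, I want several concordant ions that the protein's own residues cannot explain.

5. I will draw the ordinary tripeptide, with L-Ala first, D-Glu second and mDAP third.

The legend will cite the Edman result for the free N terminus and say that stereochemistry is inferred from known wall chemistry. I see no need for another digest before making the figure.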